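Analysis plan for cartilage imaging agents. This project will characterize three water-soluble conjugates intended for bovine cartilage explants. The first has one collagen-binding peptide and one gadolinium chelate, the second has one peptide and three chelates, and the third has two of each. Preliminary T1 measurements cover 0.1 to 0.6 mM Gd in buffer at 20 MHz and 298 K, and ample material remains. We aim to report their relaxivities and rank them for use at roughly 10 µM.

We will calculate relaxivity separately at each concentration across about two decades before accepting any single value. Even short, hydrophilic peptide conjugates can self-associate, which slows tumbling and may roughly double relaxivity over that range. Our preliminary series could look linear while its strongest samples pull the slope above the dilute value, possibly changing the ranking.

Stocks will be assayed for Gd and diluted to 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Buffer, field and temperature will be held constant. Each sample will yield r1(c) = [1/T1(c) − 1/T1(buffer)]/c, where T1 is in seconds and c is in mM Gd.

The blank and the two lowest levels will be replicated. At 0.02 mM, rate errors of 1% become roughly 5% in r1, and a biased blank produces a spurious trend proportional to 1/c.

We will plot r1 against log concentration with error bars. A flat plot will justify the ordinary linear fit. A rising plot will be reported in full, with a concentration attached to every quoted value, and its dilute plateau will represent the unassociated probe. If no plateau appears, the lowest reliable value will be labeled a probable upper bound.

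For ranking, we will take the reliable values nearest the intended working concentration and multiply them by one, three and two Gd ions, respectively.

If the monomer matches or exceeds either multimer per Gd, we will suspect association. Where possible, we will measure a concentrated sample across field strengths, since even a weak hump near 40 MHz supports slowly tumbling assemblies. Flexibly linked multimers may lack this hump because their chelates move independently.

The evidence for association comes from relaxation data on few peptides, without direct sizing, so all three conjugates will be tested. The ranking will apply to buffer and will not establish bound relaxivity or contrast in cartilage.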